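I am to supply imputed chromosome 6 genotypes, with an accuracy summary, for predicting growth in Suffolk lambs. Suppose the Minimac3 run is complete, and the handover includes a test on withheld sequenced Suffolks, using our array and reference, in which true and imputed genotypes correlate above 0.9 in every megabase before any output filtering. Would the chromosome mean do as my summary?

I'll quote the mean. It would mislead if a few badly imputed megabases were buried among good ones, as happens around the sheep major histocompatibility complex, and then I would need to flag those windows. Here every megabase scores well with our breed, array and reference, and the scores precede filtering, so discarded variants aren't flattering them. The run also finished, leaving no obstructing segment to remove. I'll apply the routine Minimac3 R² cutoff, keeping values above 0.4, and hand over chromosome 6 with its mean labelled as unfiltered and no regional warnings.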